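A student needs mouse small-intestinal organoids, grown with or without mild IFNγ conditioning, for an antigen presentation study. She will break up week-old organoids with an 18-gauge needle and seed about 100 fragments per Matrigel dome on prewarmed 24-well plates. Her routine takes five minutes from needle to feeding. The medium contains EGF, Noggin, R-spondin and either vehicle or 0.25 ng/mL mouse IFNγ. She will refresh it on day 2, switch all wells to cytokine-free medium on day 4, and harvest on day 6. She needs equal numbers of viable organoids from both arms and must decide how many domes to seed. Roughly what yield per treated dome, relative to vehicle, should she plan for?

Yield per dome equals the fragments seeded multiplied by the fraction that establish and survive to day 6. Seeding both arms equally assumes that a dose described as mild changes antigen presentation without changing that fraction.

The concentration does look small, since 0.25 ng/mL is about 7 pM of dimer. However, that is on the order of one or a few activity units per mL, and a dose sufficient to induce presentation machinery engages the same STAT1 pathway that drives Paneth cell loss and stem cell death. Exposure starts within minutes of fragmentation, when each piece has few niche cells to spare, and continues for four days with replenishment.

The medium makes this consequential. It contains no added Wnt, and R-spondin only amplifies the Wnt supplied chiefly by the fragments' own Paneth cells. A fragment losing those cells may reseal and look healthy initially, then fail. An established organoid might tolerate a short pulse at this dose, but that is a much gentler challenge. Two cytokine-free days allow survivors to recover without replacing fragments already lost.

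Handling offers little reason to adjust the ratio. Needle damage is shared between arms, five minutes is too brief for appreciable deterioration, and prewarmed plates simply help the domes set. Matrigel will not exclude the cytokine over days. The main uncertainty is therefore where this dose falls on a potentially steep survival curve, with the timing and duration favouring substantial loss.

She should plan for about one third of the vehicle yield per treated dome, and seed three treated domes for every vehicle dome, equalizing viable organoid counts at harvest. Reduced survival is a likely risk rather than an established result, and the one-third estimate could easily be off twofold.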